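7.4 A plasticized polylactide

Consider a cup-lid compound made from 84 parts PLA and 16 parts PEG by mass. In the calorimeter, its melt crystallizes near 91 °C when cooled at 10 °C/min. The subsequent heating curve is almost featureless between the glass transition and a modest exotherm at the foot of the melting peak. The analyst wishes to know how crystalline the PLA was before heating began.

Experience with neat PLA points to the α′ form, yet neither clue is decisive here. PEG extends α growth to temperatures under 100 °C. Moreover, up to about ten percentage points of α′ can develop during heating, too gradually to make a peak, and then convert exothermically. Attributing everything to α′ would make a 30% crystalline specimen appear almost 40% crystalline.

Forms are therefore allotted step by step: α to cooling, and α′ to subsequent growth. This allocation has little direct verification across grades and rates, so declare it and, where possible, test it by X-ray diffraction.

First obtain H(T) by integrating the excess specific heat over the blend's liquid baseline from the melt, normalized to actual PLA content. With T in °C, the reference enthalpies in J/g are

Δhα = 45.7 + 0.74T − 0.0011T²

Δhα′ = 20.9 + 0.74T − 0.0011T².

The desired crystallinity, Xα, is the greatest value of H/Δhα on cooling. During heating, the total becomes Xα + (H − XαΔhα)/Δhα′, reverting to H/Δhα once conversion ends.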